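Measure blood flow days after clipping a pregnant rat's aorta, and you might call the restriction moderate. In fact, the customary clip nearly stops flow when it is placed. The milder figure probably reflects the circulation's later compensation.

Delay also disguises gene deletion in mouse sperm precursors. Cells that lose an essential protein die, leaving those that escaped deletion, so a late sample suggests that little happened. By different routes, both systems erase the evidence of an early change.

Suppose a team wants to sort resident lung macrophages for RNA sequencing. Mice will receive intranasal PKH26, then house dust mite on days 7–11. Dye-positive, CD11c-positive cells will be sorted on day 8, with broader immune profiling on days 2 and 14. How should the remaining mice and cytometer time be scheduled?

The profiling skips the period of greatest upheaval, so, like the late flow reading or testis sample, it could miss something temporary. During challenge, dendritic cells can acquire the dye, possibly by eating labeled cells. They also carry CD11c, so their transcripts would be credited to resident macrophages.

Specificity must therefore be tested in allergen-exposed mice during challenge week. Book day 8 and preferably day 11, with three or four labeled mice per allergen and saline group, plus an undyed allergen control. Examine dendritic cells directly, because monocytes and granulocytes stay negative even when transfer occurs. Labeled interstitial macrophages are to be expected, so record their starting fraction. Then add CD64 and MerTK to the sort to exclude dendritic cells.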